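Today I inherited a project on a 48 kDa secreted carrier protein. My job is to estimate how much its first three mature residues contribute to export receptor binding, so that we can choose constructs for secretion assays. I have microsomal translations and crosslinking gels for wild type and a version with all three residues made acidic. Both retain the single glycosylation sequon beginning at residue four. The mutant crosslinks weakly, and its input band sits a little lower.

Most people would divide crosslinked product by input and credit the difference to the motif. That assumes only one thing changed. Acidic residues just ahead of an intact sequon can stop glycosylation without disturbing cleavage, whereas wild type can accommodate both receptor binding and glycosylation. My lower band might therefore lack a 2–3 kDa glycan. This does not happen with every mutant or in every lab, so I must test it.

I will put an acceptor asparagine-to-glutamine substitution into wild type, the acidic mutant and an uncleavable version, then compare proteinase K-protected bands on a long gel. If the acidic mutant lines up with both cleavable glutamine constructs, below wild type, it is cleaved and unglycosylated. The uncleavable version shows where failed cleavage would run. Endo H should then move wild type but leave the mutant alone.

If the glycan is missing, I will first confirm that the glutamine-only protein still binds and is secreted. My estimate will come from comparing intact and acidic motifs in that same glycan-free background, because removing a neighboring glycosylation site can itself strengthen crosslinking.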